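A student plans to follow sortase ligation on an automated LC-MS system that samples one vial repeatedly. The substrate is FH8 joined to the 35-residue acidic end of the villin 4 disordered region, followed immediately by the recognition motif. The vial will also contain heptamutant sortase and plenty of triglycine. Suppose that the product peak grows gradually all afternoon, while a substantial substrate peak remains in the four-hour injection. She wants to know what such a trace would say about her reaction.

**1. Would the trace mean that her enzyme had gone bad?**

It would not show that. This substrate ligates slowly with active enzyme and is unfinished at four hours, however the samples are collected. It is tempting to clear the substrate of blame because its tail is flexible, but disorder does not ensure a quick reaction. The five residues immediately before the motif are all acidic, and that probably slows it. Buying fresh enzyme would leave this junction as it is.

**2. How could she tell a slow junction from a fault elsewhere?**

She should insert a spacer just before the motif and run that construct beside the original. The clearest comparison uses two repeats of a unit of four glycines and one serine.

Each vial should contain 50 µM substrate, 10 µM SrtA7M and 10 mM triglycine in 20 mM PIPES pH 6.8 and 50 mM NaCl, with the sample tray at room temperature. She should inject at 30 minutes and four hours, assign the intact masses, and estimate conversion as product divided by product plus remaining substrate.

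With that recipe, the spaced construct is fully converted within 30 minutes. A gain over the original implicates the junction, whether the spacer acts by moving charge away or by providing room. No gain with this long spacer would direct her to the enzyme, partner or conditions.

**3. Which construct should she then use to make product?**

The original is usable if partial conversion supplies enough and she can remove the unreacted protein. Otherwise, a single inserted glycine gives over 90% within four hours with minimal change to the tail. A different partner or a much smaller excess would need its own check at both time points. For her triglycine reaction, she should choose one glycine if native sequence matters most, and the ten-residue spacer if turnaround matters most.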